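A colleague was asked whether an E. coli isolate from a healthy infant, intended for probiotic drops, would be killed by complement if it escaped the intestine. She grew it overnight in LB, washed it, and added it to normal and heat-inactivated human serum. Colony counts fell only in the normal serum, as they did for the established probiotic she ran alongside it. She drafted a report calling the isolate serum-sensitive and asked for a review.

Testing an overnight LB culture is customary, but it can make a strain look more vulnerable than it would be on leaving the gut. Even an established probiotic can switch from dying in serum to multiplying there when grown beforehand in glucose minimal medium. Her comparator therefore does not settle the matter.

She should repeat the assay with parallel, phase-matched cultures in LB and M9 containing 0.4% glucose, without added iron, yeast extract or casamino acids. Starters should be washed, and sensitive and resistant controls verified in both media. After washing the cells, she should promptly combine one part with nine parts of each serum and plate at zero, one and three hours. The verdict should follow the highest uncapped CFU(t)/CFU(0) in normal serum, confirmed on separate days.

If the media disagree, she should test uncultured bacteria from fresh feces of germ-free mice colonized for five days. Such cells tend to resemble minimal-medium cultures, although few strains have been checked. For now, her report supports only "sensitive after growth in LB."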